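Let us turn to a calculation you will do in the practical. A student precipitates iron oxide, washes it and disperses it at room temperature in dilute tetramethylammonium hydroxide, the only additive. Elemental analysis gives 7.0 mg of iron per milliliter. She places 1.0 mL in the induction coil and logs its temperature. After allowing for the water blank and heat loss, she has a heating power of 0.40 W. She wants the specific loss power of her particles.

Ordinarily we divide power by a mass calculated from total iron, and the weakness is that the assay counts iron whether it heats or not. That matters after warm, concentrated citric acid treatment, which can leave about half the iron as dissolved complexes and tiny paramagnetic fragments. For such a fluid, we would obtain the magnetic mass from the spontaneous moment of a frozen aliquot.

But look at what went into her bottle. She dispersed washed particles in a base, at room temperature, with no citrate. Nothing here etched the cores, so we expect essentially all the iron to be in magnetic particles. Her assay gives the mass she needs, and she can go ahead without magnetometry.

The oxide is about 70% iron, so 7.0 mg of iron means 10 mg of oxide. Dividing 0.40 W by 0.010 g gives 40 W per gram of oxide, or about 57 W per gram of total iron. She states that the mass came from total iron, adds the field amplitude and frequency, and is finished.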